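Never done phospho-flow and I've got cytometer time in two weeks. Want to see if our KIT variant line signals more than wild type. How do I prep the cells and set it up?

I'd compare starved cells with and without SCF, using formaldehyde fixation and methanol permeabilisation. Start with phospho-ERK, phospho-AKT (S473) and phospho-STAT5 (Y694). Order directly conjugated, flow-validated antibodies now, plus a total KIT antibody that tolerates methanol.

1. Starve wild type, variant and parental or empty vector cells for about four hours in 0.5% serum without cytokines. If they're adherent, detach gently with Accutase and rest them for an hour at 37°C.
2. Stain with a fixable viability dye in PBS, wash, and rest for 30 minutes in warm starvation medium, using one million cells per tube.
3. Add 100 ng/mL SCF or medium for five minutes at 37°C. Include 50 nM PMA for 15 minutes as an ERK positive control.
4. Add methanol-free formaldehyde directly to 2% and leave for ten minutes at room temperature. Don't spin first, because phosphorylation changes quickly.
5. Pellet, loosen the cells, and add 1 mL of ice-cold 90% methanol while vortexing. Leave on ice for 30 minutes.
6. Wash twice in PBS with 1% BSA at 600 g, stain for an hour at room temperature in the dark, and wash again.
7. Collect at least 10,000 live single cells per sample. Bring unstained, single-colour and fluorescence-minus-one controls.

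Compare median fluorescence at matched KIT levels across three independent experiments, since higher expression can mimic activation. An activating variant usually stands out most without SCF. An hour with a KIT inhibitor checks that the signal depends on KIT, but choose one that suits your variant, as D816V resists imatinib.

Use the first week to titrate antibodies and try 2, 5 and 15 minutes of SCF, if you can borrow half an hour on the cytometer. Otherwise, check the timing by western, which is also your fallback for weak staining. Cells keep for weeks in methanol at minus 80°C, so you can collect all the replicates beforehand and stain them together.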